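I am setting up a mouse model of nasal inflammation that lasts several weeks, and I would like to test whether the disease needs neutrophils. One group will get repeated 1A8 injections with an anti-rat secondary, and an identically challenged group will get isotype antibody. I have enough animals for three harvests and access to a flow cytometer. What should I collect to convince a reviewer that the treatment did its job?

Most people show total neutrophils in blood or tissue, but neither reveals which nasal population went missing. The nose has Siglec-F+ and Siglec-F− neutrophils, and extended dosing can keep the former low while the latter respond unreliably. Blood cannot settle this because the Siglec-F+ cells live almost entirely outside vessels.

1. Collect nasal mucosa from both groups weekly, injecting fluorescent anti-CD45 intravenously just beforehand to mark circulating cells.
2. Stain surface CD11b and Siglec-F, then stain Ly6G intracellularly, as 1A8 masks it on the surface.
3. Select live, single CD11b+ Ly6G+ cells without the intravenous label, and separate them by Siglec-F. Keep that marker out of your dump channel.
4. Most importantly, give each subset its own result at every harvest. Divide its mean treated count by its mean concurrent control count, subtract from one and multiply by 100. Add confidence intervals and totals.

The imbalance has not appeared in everyone's hands, so use these results to see whether your model has it. Then tell the reviewer which subsets fell and for how long, and restrict your claim accordingly.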